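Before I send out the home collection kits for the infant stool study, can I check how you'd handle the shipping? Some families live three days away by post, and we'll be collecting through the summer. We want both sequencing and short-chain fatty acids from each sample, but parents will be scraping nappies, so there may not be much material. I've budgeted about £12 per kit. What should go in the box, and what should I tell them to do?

I'd use one leakproof tube containing 95% ethanol, which preserves DNA and halts the fermentation that would distort fatty acids. Add a scoop, nappy liners, gloves, absorbent, a sealable bag and a prepaid rigid mailer. That should fit £12, but confirm your carrier's ethanol rules.

Tell parents to:

1. Line the nappy and avoid creams.
2. Promptly scoop a pea-sized amount, avoiding urine.
3. Cap tightly and shake, keeping it away from children and flames.
4. Record the time and post Monday or Tuesday, avoiding hot postboxes.

Use about 2 mL per tube, weighed before and after for stool mass. Homogenise before splitting, because fatty acids leach into the ethanol. First, compare a few samples held at 35°C for five days against immediately frozen aliquots.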